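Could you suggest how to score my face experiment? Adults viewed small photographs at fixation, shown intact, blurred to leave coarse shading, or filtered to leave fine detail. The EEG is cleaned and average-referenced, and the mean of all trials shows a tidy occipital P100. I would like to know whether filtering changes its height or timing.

Plan to score all three conditions at PO7 and PO8. Small, central high-pass faces can drive O1, Oz and O2 negative during the P100 period, so a cluster containing those sites would mix polarities in one condition and exaggerate the filtering effect. Your tidy mean cannot rule this out, because two positive responses can outweigh a negative one.

Reports of this reversal are mixed, so check your own recordings first. Plot each condition separately at all five electrodes, with scalp maps near 100 ms. Keep only sites that peak positively in every condition, regardless of effect size.

Next, set one window with room around every condition's peak. Begin with 60 to 140 ms and go later if necessary. Labs disagree on whether the high-pass P100 is earlier or later, and smaller or larger, so assume no order.

For each participant, condition and electrode, record the highest local maximum's amplitude and latency. Confirm that it precedes the N170, and flag absent peaks. If picks gather at a boundary, widen the window for all conditions. Then analyze both measures with filtering and hemisphere as within-participant factors.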